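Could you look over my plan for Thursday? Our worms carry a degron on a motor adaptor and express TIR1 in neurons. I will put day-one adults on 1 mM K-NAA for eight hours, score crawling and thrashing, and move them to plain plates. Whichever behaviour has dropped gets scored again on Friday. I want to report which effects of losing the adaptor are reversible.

You could report "fully reversible" while the behaviour you stopped scoring is failing. Each behaviour lags protein loss by its own delay, and protein can stay low for days after washout, so one may decline while another recovers.

First map both onsets over 1–24 hours of continuous auxin in adults, staggering starts so ages match. Any onset beyond eight hours could fall in your recovery period. Then measure protein and both behaviours at removal, 24 hours and 48 hours against age-matched controls. A late defect with protein still low does not establish permanent damage.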